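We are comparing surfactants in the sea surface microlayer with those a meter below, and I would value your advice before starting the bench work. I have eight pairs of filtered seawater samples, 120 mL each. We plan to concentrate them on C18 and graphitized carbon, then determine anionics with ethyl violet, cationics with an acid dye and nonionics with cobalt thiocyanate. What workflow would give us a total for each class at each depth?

Plan on two extracts and six readings for every bottle. C18 chiefly holds anionics and carbon chiefly holds cationics, with nonionics on both. If you mixed the eluates, anionics would conceal cationics, and cationics would boost apparent nonionics. Both errors depend on the proportions present, so they could create a false depth difference.

Load C18 first, then transfer its collected effluent to carbon. Recover each separately in 8 mL of acetonitrile, evaporate with nitrogen and reconstitute in exactly 4 mL of ultrapure water. From each, assay 1.1 mL for anionics (including sodium sulfate), 1.1 mL for cationics and 1.5 mL for nonionics.

Obtain each concentration from C = D × (A − A_blank)/m, using that cartridge's procedural blank, calibration slope m and additional dilution D. A class total is then (C₁ × 4 mL + C₂ × 4 mL)/120 mL.

Some masking may survive, so test cationic spikes in replicate extracts from both depths. Recovery evidence is sparse, so measure yours with a mixed salt-water standard, and expect cationics to run low.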